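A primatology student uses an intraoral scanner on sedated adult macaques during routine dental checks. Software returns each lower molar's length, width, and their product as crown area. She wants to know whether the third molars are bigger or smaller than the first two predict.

**Do precise scans make area alone sufficient?**

No. Widths and lengths can change differently along the row, so the same tooth can exceed its predicted length yet fall short in area. Neither measure is known to be better.

**What should she calculate?**

She needs D = (M3 − 2M2 + M1)/M1 for both measures in every animal, with 95% bootstrap intervals for both means.

**How should she word her conclusion?**

She should give each measure's direction, saying simply "bigger" or "smaller" only when both intervals lie on that side of zero.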